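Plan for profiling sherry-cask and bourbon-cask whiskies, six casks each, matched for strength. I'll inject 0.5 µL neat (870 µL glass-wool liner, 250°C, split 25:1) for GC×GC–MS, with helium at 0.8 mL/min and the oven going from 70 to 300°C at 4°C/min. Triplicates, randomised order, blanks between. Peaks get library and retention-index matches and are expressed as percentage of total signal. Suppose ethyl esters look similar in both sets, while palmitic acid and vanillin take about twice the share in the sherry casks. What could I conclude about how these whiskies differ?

The sherry-cask whiskies would be relatively richer in palmitic acid and vanillin, by about twofold, with a similar ethyl ester profile, provided the gap exceeds the scatter among the six casks in each set. Vanillin comes from oak lignin, so its increase fits a difference in wood extraction, while palmitic acid could come from the spirit, the wood or the previous contents.

Could 250°C leave these heavier compounds behind in a watery injection? Both boil above that temperature, but trace amounts evaporate readily into flowing helium from hot glass wool. Half a microlitre takes only about a joule to vaporise and gives roughly 0.3 to 0.5 mL of vapour at typical inlet pressures, which fits the liner. Any modest loss would be shared by strength-matched samples run in random order, so it would not create a twofold difference.

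Report the results as shares of total signal, averaging the triplicates to give six values per group. With the esters holding steady, both compounds have also roughly doubled relative to those esters.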